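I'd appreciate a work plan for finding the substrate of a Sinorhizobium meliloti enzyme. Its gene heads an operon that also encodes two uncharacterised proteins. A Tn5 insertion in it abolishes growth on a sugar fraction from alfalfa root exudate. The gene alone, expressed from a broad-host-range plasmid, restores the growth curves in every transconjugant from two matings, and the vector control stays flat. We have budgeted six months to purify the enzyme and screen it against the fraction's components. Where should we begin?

Begin by measuring expression of the other two genes in your rescued strains, before committing to a purification target. Your choice of enzyme assumes that the plasmid restored only one protein. If Tn5 silenced the later genes, recombination with the plasmid could have restored all three, and you might spend six months on the wrong one.

A single crossover downstream of Tn5 would put the vector promoter ahead of an intact operon while preserving Tn5 resistance. Your vector control lacks the homology to do this, and consistent matings do not rule it out. The mechanism rests on sparse, indirect evidence, so check for it as follows.

1. Repeat the growth assay with wild type, mutant, vector control and several transconjugants. Harvest enough cells from those same cultures for RT-qPCR of both later genes, or for immunoblots if you have antibodies.
2. Genotype the transconjugants. Use chromosomal primers flanking the cloned region to detect repair, and a vector primer paired with a chromosomal one to detect integration. A successful plasmid prep cannot exclude an integrated copy.
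3. Choose your target from both results. If growth recovers while the later genes remain silent, proceed with your enzyme. You can also proceed if Tn5 never reduced their expression. If they were off and are now on, keep all three candidates.
4. To separate them, introduce only the later genes into the mutant. Recovery would redirect your effort towards those two. Alternatively, delete the first gene in frame without a marker and complement from a distant site with minimal shared sequence. Verify expression either way.
5. Search your collection for an insertion that silences the later genes equally but leaves the enzyme functional. Normal growth of that strain would support your original choice despite a confounded rescue.
6. Purify whichever protein the genetics supports. Incubate it with the sugar fraction and likely cofactors, look for depleted components by LC-MS against a heat-inactivated control, and confirm candidates with pure compounds.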